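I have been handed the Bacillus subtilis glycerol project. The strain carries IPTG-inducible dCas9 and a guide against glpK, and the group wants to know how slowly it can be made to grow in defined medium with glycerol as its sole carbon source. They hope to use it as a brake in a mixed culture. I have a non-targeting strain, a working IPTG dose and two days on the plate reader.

My instinct is to put IPTG in the master mix. But these cells need GlpK to start growing at all, so I might simply favor whichever ones repress it least. Letting growth begin first could give a minimum rate little more than half as high. That expectation comes from limited evidence in another organism, so I will set up both timings.

I will wash uninduced exponential cells, dilute to OD600 0.1, dispense 180 µL per well and read every 15 minutes. When ln(OD) turns into a rising line, I will add 20 µL of tenfold IPTG, with water for the uninduced wells. I cannot wait long, because the kinase already present has to dilute away. Using blank-corrected values, I need log2(plateau OD / induction OD) above three.

The run should last at least 24 hours. An overall fit would blur a delayed slowdown, so I will use sliding windows and compare the minimum with both the pre-induction rate and the induced non-targeting strain at similar density. Glucose rescue wells will help me exclude general toxicity.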